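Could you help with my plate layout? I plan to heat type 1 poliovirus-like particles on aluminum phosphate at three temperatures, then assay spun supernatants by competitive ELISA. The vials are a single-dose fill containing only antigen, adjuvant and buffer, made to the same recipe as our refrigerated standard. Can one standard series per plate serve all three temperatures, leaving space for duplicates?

Sharing a curve always makes me ask whether the samples bring anything to the plate that the calibrator doesn't. A dissolved extra can dampen detection and be mistaken for a change in amount. In multidose formulations, thimerosal remains after the spin and can lower the maximum signal and shift the slope, probably through an effect on the coating antigen or antibody. A preservative-free standard may then overstate potency.

That requires a difference in ingredients, and you have none. Your vials contain no preservative, and your standard is already an unstressed version of them. Go ahead with one series per plate and duplicate samples. Dilute everything alike, share the standard's plateaus and slope across all three temperatures, and calculate percent remaining as 100 × standard EC50/sample EC50.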